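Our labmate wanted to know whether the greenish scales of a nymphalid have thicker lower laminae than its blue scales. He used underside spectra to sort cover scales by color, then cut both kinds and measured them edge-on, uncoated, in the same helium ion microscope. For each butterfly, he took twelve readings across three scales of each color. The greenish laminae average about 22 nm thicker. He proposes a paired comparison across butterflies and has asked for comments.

The proposed comparison is appropriate. A difference of this size would deserve suspicion if one group's thickness had been fitted from spectra and the other's read from sections. With an index of 1.56, spectral fits can run 20–25 nm high, because lamina reflectance features fall 40–80 nm redder than ideal theory predicts. Tilt and metal coating fail to explain that discrepancy. Agreement between labs is incomplete, so anyone combining the two techniques should test for it on scales measured both ways.

Here the spectra served only to sort the scales. Every thickness came from a micrograph, so no optical conversion entered the result and nothing should be subtracted.

He should average the readings within each scale, then within each color for each butterfly. Next he should take the greenish-minus-blue difference per animal and report its mean with a 95% confidence interval, calculated as mean ± t·s/√N. Here s is the standard deviation of the differences, N is the number of butterflies, and t has N − 1 degrees of freedom.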